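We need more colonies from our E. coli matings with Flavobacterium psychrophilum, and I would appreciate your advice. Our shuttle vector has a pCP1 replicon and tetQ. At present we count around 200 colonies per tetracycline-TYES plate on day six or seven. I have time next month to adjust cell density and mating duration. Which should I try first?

Ordinarily you would keep whichever condition gives more colonies, but here you could be optimizing background. Tetracycline-TYES can let hundreds of recipients grow by days 6–7 with no transfer at all.

Spend the month on selection first. Replace tetQ with aac(6′)-aph(2″) and plate on gentamicin at 10 µg/mL, where transconjugants should emerge in 3–4 days. Because evidence across strains is lacking, check that an identically handled mating with a plasmid-free donor yields nothing. Adjust density and duration only after restreaking your candidates and recovering the vector from them.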